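A microscopist would naturally assume that fewer spots of galectin-8, a protein recruited to torn membranes, mean less damage. Yet at macrophage phagosomes, the calcium chelator BAPTA-AM prevents the recruitment itself. The spots vanish while the injury remains.

Microbiologists similarly judge bacterial death with a dye that enters leaky cells and blocks DNA amplification. With a dye enhancer present, ampicillin can make resistant E. coli look dead, possibly by stressing their walls. Drug-free controls miss this.

In both cases, the treatment changes the reporting process.

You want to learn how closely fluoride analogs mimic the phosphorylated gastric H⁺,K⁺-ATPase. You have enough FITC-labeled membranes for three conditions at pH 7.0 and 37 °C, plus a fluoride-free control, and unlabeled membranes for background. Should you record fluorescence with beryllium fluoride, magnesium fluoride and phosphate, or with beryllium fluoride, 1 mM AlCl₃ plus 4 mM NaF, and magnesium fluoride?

Each addition meets the probe as well as its target, so a change in the probe could be credited to the target.

| Treatment | Reporting step | False reading |
|---|---|---|
| Chelator | Marker recruitment | Protection |
| Ampicillin with enhancer | Dye entry | Death |
| Aluminum fluoride | FITC emission | Distinct conformation |

The rows share a logic, but the last has to be known from this enzyme. That aluminum mixture quenches FITC strongly and apparently nonspecifically, perhaps through direct reaction. The drop can overwhelm real signals of 7–8%, and controls missing either fluoride or label cannot reveal it.

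Choose the first set. Phosphate and MgCl₂, both at 5 mM, give true E2P, the phosphorylated reference, with a rise of about 8%. Compare it with beryllium fluoride (1 mM BeSO₄, 4 mM NaF), which gives a similar rise, and magnesium fluoride (5 mM MgCl₂, 10 mM NaF), which gives a fall of about 8%. Reserve the aluminum state for structural work or radiolabeled antagonist binding.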